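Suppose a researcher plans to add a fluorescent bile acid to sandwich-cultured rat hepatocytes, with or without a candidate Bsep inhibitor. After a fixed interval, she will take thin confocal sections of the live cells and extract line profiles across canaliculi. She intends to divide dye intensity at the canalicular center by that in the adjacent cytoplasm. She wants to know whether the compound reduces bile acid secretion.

Question 1. When is a reading from the canalicular center a weak choice?

It is weak when used to represent membrane transporter in thin confocal sections of duct-ligated rat liver. There, Bsep staining at the tight junctions divided by nearby cytoplasmic staining reveals internalization more clearly than center ratios do.

Question 2. Does that concern apply to her experiment?

It does not. Her fluorescence comes from the transported bile acid, and dye in the lumen is the very quantity she wants. The center samples it directly, while the cytoplasm shows how much remains in the cells. Moving the window to the junctions would move it away from the secreted dye.

Question 3. How should she proceed?

She should focus through the middle of each lumen, avoid detector saturation, and keep loading time and imaging settings constant. After subtracting background, she should calculate each ratio and average within each independent culture. Reduced secretion should lower the value, so she should compare treated and untreated cultures by center/cytoplasm, as intended.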